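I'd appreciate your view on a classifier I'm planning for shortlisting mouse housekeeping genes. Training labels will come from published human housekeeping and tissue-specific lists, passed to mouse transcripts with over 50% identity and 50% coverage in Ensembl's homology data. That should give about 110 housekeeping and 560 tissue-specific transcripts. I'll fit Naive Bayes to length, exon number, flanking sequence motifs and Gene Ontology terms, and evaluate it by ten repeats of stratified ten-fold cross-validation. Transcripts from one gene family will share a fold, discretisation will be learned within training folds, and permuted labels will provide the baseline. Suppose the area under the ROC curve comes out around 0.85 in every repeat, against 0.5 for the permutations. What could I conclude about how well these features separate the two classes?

My first question is whether the 50% identity cutoff could be shaping the result. Mouse and human orthologues typically share roughly 85% protein identity, and housekeeping genes tend to be more conserved still, so most sit far above the threshold. Moving it to 40% or 60% would mainly add or remove a small tail of fast-evolving tissue-specific genes and distant homologues. Even if 5% of the examples were replaced by ones classified at chance, the area would fall by only about 0.02, against a margin of 0.35 over the baseline. I don't see the cutoff explaining this.

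Next I wonder whether 110 positives are enough. Each test fold holds only about 11, but pooling 110 against 560 gives a rough standard error of 0.025, somewhat more if many transcripts share families. Agreement between repeats mostly shows that the partition doesn't matter, since they reuse the same genes. The real uncertainty is nearer plus or minus 0.05, which still leaves the result far above chance. Grouping families and learning discretisation within folds close the obvious routes for leakage.

Gene Ontology terms could carry much of the signal, because terms such as translation come close to describing housekeeping. That is legitimate for ranking annotated genes, although I would refit without them before crediting sequence and structure alone.

I would conclude that these features together separate the two labelled classes well: a randomly chosen housekeeping transcript outranks a tissue-specific one about 85% of the time, with a rough interval of 0.80 to 0.90, in families unseen during training. That supports using the model for shortlisting. It does not mean that 85% of a shortlist will be correct, since that depends on the threshold and class prevalence, and the wider genome includes intermediate genes absent from these lists.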